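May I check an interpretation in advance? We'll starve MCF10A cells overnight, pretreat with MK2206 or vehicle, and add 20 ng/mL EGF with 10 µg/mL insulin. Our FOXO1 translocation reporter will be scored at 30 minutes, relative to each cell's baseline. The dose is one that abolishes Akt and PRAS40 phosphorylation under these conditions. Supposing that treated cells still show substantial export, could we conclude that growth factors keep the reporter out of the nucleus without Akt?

A referee's first thought would be underdosing, which your phosphorylation evidence answers. Mine is that you would be inferring lasting control from one moment in a transition. Freshly stimulated systems can have inputs that act briefly and disappear, so what starts a response may differ from what maintains it.

Your 30-minute image falls within just such a period. In starved MCF10A cells given EGF plus insulin, this reporter becomes Akt-specific only after about an hour. Under full inhibition it leaves the nucleus transiently and then returns, while in vehicle cells it stays out. Other kinases probably explain the early movement, but their identity is unsettled. You could say that some initial export resists the drug. To say that the reporter is kept out without Akt would get the sustained response backwards, and your baseline correction offers no protection against something triggered by the addition itself.

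Keep imaging to six hours, and include unstimulated cells and a separate ipatasertib arm. For each drug, plot the median rise in cytoplasmic-to-nuclear ratio as a fraction of the vehicle rise. Draw conclusions about Akt only from the stretch where both fractions remain near zero, for which 90-360 minutes is a reasonable expectation. Finally, add inhibitor to a vehicle well during its plateau, which should bring the ratio down.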